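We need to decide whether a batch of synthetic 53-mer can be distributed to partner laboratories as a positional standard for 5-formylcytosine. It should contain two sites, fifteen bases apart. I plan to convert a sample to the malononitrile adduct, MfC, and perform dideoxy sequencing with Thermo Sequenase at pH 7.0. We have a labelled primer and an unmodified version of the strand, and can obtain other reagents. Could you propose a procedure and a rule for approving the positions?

Your approval depends on telling true terminations from strands that simply stop. Under your conditions, the enzyme incorporates both A and G opposite MfC, and it pauses after A. This leaves misleading bands around the very positions you need to certify. Although MfC is known as a T-reading base, boosting dATP would encourage those stops.

First, weight the nucleotide pool towards G. Use final concentrations of 150 µM dGTP and 37.5 µM dATP, with 75 µM each of dCTP and dTTP. More strands will clear the first adduct and reach the second, and the ladder will be cleaner.

Second, prepare six tubes with that mix, each holding 4 pmol treated template, 3 pmol primer and 2 U enzyme in a final 10 µL. Leave one free of terminator. Some pausing survives the change of mix, and this tube shows you where and how much.

Third, make four of the tubes your ordinary ladder, using 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP respectively. Don't reject the batch over a ddGTP band at an intended site, because MfC gives some of that termination just as C does.

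Fourth, put 112.5 µM 3,7-dideaza-ddATP in the remaining tube. This analogue marks MfC selectively at pH 7.0, so check your buffer carefully.

Fifth, incubate for two hours at 60 °C and run all six on one denaturing gel. Process the unmodified strand in parallel as a reference for position and for stops unrelated to the adducts. If the analogue lane has bands at template T, reduce its concentration and repeat.

Should heavy stalling obscure either site, use mass spectrometry to establish that the stalled product carries an inserted A. Only then is a still lower dATP:dGTP ratio worth a try, judged by whether the stall shrinks against full-length product.

Approve the positions when the surrounding ladder matches the design and both intended sites give analogue bands well above their terminator-free background. Otherwise, hold the batch.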